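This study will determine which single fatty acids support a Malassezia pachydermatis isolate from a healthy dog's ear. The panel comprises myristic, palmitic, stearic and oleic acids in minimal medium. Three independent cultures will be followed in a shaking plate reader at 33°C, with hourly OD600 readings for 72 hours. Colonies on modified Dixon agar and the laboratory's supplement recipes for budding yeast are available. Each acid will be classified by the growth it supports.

The customary approach would disperse each acid in Brij-58 and score flat curves as non-use. That yields false negatives, because this Saccharomyces carrier leaves starved Malassezia unable to grow even on 1 mM palmitic or oleic acid. Faint growth from unstarved inocula could instead reflect residual lipid.

We will therefore base classifications on cultures in 1% Tergitol NP-40 with 1 mM fatty acid. Inocula will be collected in plain water and held for three days in minimal medium free of lipid and detergent. Because the Brij failure is less well documented in this species and our isolate is untested, a pilot will cross both carriers with the presence or absence of palmitic acid.

A run will be accepted if Tergitol alone stays clear, palmitic and oleic acids support growth, and starved cells recover in Dixon medium in about a day. Each curve will be corrected against its own cell-free supplement. Microscopy will distinguish cells from palmitic or stearic acid aggregates. Negative findings will apply only to the free acid, since the same chain might be usable within a phospholipid.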